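Making Toxoplasma dependent on added uracil is meant to provide a live parasite that cannot multiply. Yet a strain that stays arrested in unsupplemented culture can slowly increase in immunodeficient mice without reverting. Small amounts of uracil in the animal are probably enough to sustain it.

Receptor blockers applied to isolated retina are likewise meant to stop all rod and cone signals. Part of the pathway reporting darkness can keep working, probably through incompletely inhibited receptors, and its output is easily misassigned. Both methods promise a full stop and deliver a reduction. Bear that in mind when ordering cultures from us.

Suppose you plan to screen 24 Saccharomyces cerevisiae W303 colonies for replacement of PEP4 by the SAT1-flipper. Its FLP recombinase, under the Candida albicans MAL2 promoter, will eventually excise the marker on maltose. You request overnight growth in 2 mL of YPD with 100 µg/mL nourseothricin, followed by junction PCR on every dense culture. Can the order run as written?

This order needs a repressed activity to stay at zero for many generations, during which even a trickle has consequences. Glucose is doing the job of uracil deprivation or the blockers, and it too falls short, because the promoter is leaky in this yeast. FLP probably generates sensitive cells continually. By testing only dense cultures, you could throw away the very clones you want.

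Please order plates instead. With this cassette integrated, S. cerevisiae grows poorly in nourseothricin broth even though selective agar supports it. Use YPD agar with 10 or 75 µg/mL nourseothricin, and don't assume that the 100 µg/mL customary for natMX will suit. Send the parent so that we can confirm the dose stops it. We will streak your candidates, grow a patch of each for one to two days at 30 °C, and scrape cells into water for DNA extraction and PCR of both junctions.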